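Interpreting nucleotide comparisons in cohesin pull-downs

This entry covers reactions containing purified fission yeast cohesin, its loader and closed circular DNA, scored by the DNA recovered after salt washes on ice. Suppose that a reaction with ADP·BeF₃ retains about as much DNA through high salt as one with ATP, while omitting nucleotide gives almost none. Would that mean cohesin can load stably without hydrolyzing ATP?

The washes were all cold, so this result cannot establish that. ADP·BeF₃ supports a gripping intermediate that encloses DNA outside the main SMC ring and survives such washes.

1. Repeat all three reactions, wash cold and measure a third of each. This sets the starting signal.
2. Hold another third in high salt for 60 minutes at 32°C. This is the deciding step, as it removes the intermediate and spares ATP-loaded cohesin. Wash buffer with 500 mM NaCl is a sensible starting point.
3. Leave the remainder in that buffer on ice for the hour. Loss of analog signal here means that time in salt is sufficient.
4. Check the ATP control. If it falls along with the analog, suspect excessive harshness, loss from the beads or incomplete loading.
5. Compare retention, which reports stability without locating the DNA. Expect only the analog signal to fall. If both persist, the product is stable or the challenge too gentle.

When ATP holds and the analog falls, record the analog product as a less stable state and do not score it as loaded.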